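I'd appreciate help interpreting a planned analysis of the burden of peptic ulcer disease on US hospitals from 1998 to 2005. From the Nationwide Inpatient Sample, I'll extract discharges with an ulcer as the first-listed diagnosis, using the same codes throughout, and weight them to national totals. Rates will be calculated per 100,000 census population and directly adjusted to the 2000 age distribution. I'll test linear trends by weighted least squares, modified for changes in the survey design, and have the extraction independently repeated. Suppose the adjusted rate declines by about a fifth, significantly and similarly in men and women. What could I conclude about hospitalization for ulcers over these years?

If this decline turned out to be wrong, where would I look? Repeating the extraction would reproduce anything already built into the discharge records, so I would look at how an ulcer comes to be listed first. Even with a fixed code list, hospitals could increasingly put anemia, sepsis or unspecified gastrointestinal bleeding in that position.

To explain the whole result, though, about one in five admissions formerly attributed to ulcers would have to be relabeled within seven years. Coding rules generally favor the ulcer when it is the identified cause of bleeding or perforation, and endoscopy was routine throughout. I can imagine drift shifting the estimate modestly, but hardly creating it. Counting ulcers in any diagnostic position would offer a useful comparison.

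Could the sample itself have drifted? Participating states increased over these years, but the major redesign took effect in 1998, and the weighting and trend analysis address design changes. The added states would need very different ulcer rates, even within sampling strata, to manufacture a fall this large. I think that unlikely.

So I would conclude that the age-adjusted US rate of hospitalization primarily for peptic ulcer fell by about a fifth between 1998 and 2005, similarly in men and women. The absolute number of stays will have fallen less, because the population grew and aged. These are discharges rather than individual patients, and they do not establish whether fewer ulcers, Helicobacter pylori treatment, acid suppression or more outpatient care produced the decline.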